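For several minutes after peroxidase and peroxide are added, a tissue matrix can grow dimmer, possibly through oxidation. That is awkward if you're measuring its crosslinking by rising fluorescence: the background falls, and your answer can come out negative.

Chloroplasts err the other way. Their natural fluorescence can draw a green ring, persuading you that a tagged protein sits in their envelope, although untagged cells show rings too. Either way, the material's own optics pass for the thing under study.

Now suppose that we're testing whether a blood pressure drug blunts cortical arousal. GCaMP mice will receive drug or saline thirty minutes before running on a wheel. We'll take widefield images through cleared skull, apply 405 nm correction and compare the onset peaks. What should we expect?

Again, something besides our label influences the light, and our treatment may change it. Blood is the reacting matrix here, though it absorbs, and the peak is our convincing ring. Through cleared skull, running can give a rapid rise and gradual decline without a calcium indicator, the rise perhaps reflecting constriction. So the peaks may be inflated, and the drug could shift them either way without affecting neurons.

Don't assume that 405 nm correction prevents this. Give drug and saline to matched GFP-only mice, analyse them identically at similar speeds, and require a drug effect clearly beyond theirs. Use glass windows if you can, remembering that they largely remove the fast artifact and leave the slow decline.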